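"The tumour hasn't shrunk, so the drug has failed." That can be quite wrong. In mice on a fish-oil diet, a lipid-metabolism inhibitor can remove many cancer cells while the bulk remains, probably held up by fluid and dead tissue. Size includes more than living cancer.

A biochemist can slip just as easily by weighing a milligram of arginine-rich histone and writing down a milligram of H3. The bottle may hold mostly other histones that came through the purification with it. Both people have measured a whole and reported it as a part.

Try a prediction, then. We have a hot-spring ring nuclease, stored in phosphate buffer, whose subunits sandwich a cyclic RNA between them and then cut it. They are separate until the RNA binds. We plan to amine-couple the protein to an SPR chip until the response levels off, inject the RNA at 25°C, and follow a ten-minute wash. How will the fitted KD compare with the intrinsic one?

Ask what the whole is during that wash. It is everything that leaves the chip, and the more that leaves by other routes, the more we overstate unbinding. Intact rings coming off are our living cancer cells, our H3. The filler is probably cut RNA, made by subunits coupled close enough to work together. So expect a fast apparent off-rate and too large a KD.

Some of you predicted tighter binding, because of the sandwich. That was reasonable, and no analogy could exclude it. It just happens that stacking gives this protein no evident extra grip, whereas a packed surface can make a 1 nM interaction look like 50 nM.

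To get the intrinsic number, give the subunits room. Prepare around six surfaces with protein diluted twofold from 1 µM, making sure that the sparsest still gives measurable signal. Pass both the natural ring and an uncuttable analogue over each. Follow the natural ring's KD down until it flattens, and confirm that it meets the analogue's there.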